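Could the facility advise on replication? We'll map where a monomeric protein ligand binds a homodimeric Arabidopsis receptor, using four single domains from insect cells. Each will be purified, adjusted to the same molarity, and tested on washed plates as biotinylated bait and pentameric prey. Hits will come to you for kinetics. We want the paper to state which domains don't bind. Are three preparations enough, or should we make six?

Uneven expression would normally be our first concern, but you are equalising purified proteins. The harder issue is that your claim of absence would come from testing parts of a paired molecule in just one way. Replication reduces random error, whereas a format that cannot detect a separated part will miss it every time. Disrupted pairing or dissociation during rinsing might produce such a miss, though the cause is uncertain.

Six preparations could thus give you very tight error bars around zero for the true binding domain. It would never reach us, and your paper would exclude it.

It is possible for a domain from a homodimeric receptor to give nothing in either pentamer plate orientation while binding almost as well as the full ectodomain by surface plasmon resonance (SPR). Support for this is limited, and we can't say that your plant receptor will behave that way, so spend the extra effort on finding out.

Keep to three preparations, and send all four domains, including the negatives, with the intact ectodomain. We'll capture about 150 response units of tag alone on streptavidin, and scale each construct's loading by its mass relative to the tag. We'll inject freshly gel-filtered ligand in duplicate, from a tenth to ten times the intact KD, and repeat with independent preparations. Anything flat will be retested at higher density against a matched reference. Report a domain with specific, saturable, near-intact binding as carrying the main site, however many plate replicates disagree.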